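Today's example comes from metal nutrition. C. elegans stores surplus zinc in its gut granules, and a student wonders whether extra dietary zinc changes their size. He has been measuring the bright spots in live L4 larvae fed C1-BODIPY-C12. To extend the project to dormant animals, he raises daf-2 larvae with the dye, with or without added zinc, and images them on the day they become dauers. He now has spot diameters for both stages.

Notice that half of his measurements come from newly formed daf-2 dauers. At that stage, the structures this dye labels brightly are predominantly lipid droplets. Brightness was a reasonable guide to gut granules in his L4s, but if he plots both stages together, he is probably comparing two different organelles. What looks like granule swelling could simply be large fat stores.

How can he find out? He should use a daf-2 strain that also carries glo-4 and therefore lacks gut granules. He raises it beside the original strain under each zinc condition, supplies the same dye from L1, and images both on dauer day 0 without touching the settings. If the spots disappear, they were probably granules after all. If they remain, as we expect, his dauer diameters tell him little about granules, and he needs an independent granule marker. Fixed Oil Red O staining can then help confirm that the spots are droplets.

The evidence for the dauer assignment covers few conditions, so he should run this control before assuming that it holds with added zinc.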